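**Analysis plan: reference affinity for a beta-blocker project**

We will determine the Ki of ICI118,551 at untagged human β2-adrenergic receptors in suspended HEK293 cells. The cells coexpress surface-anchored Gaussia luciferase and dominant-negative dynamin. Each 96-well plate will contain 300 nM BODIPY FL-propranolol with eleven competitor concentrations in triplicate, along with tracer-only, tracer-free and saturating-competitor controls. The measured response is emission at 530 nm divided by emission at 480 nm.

The natural first choice is two hours at room temperature, trusting the dynamin mutant to hold receptor numbers steady. However, receptors can still reach the membrane when endocytosis is blocked, and the response tracks their density along with occupancy. Under those conditions, dilute ICI118,551 consistently increases the signal, making a sigmoid fit untrustworthy. Drug-induced externalization could explain this but has not been demonstrated.

We will therefore incubate for **two hours on ice**, which restores ordinary displacement. Plates will receive 5 µM native coelenterazine and be read at once, unwashed.

After subtracting the tracer-free ratio, we will express responses as percentages of tracer alone. We will examine the lowest doses for a repeatable excess over 100%, and will neither delete such values nor mask them with a fixed plateau. Any excess remaining on ice will prompt an optical interference check in cells without transfected receptor.

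Monotonic curves will receive a one-site fit, with Ki = IC50/(1 + [tracer]/Kd) and Kd also determined on ice. Since chilling slows binding and may alter affinity, we will verify that extending the incubation gives the same IC50 and will state the temperature.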